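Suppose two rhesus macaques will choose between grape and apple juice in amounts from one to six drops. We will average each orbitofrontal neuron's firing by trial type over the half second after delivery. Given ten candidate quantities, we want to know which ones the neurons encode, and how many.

Assume each response is one scaled variable plus baseline and noise. Centring and normalising then gathers responses around signed variable directions, so adjusted mutual information (AMI) between clusters and nearest-variable assignments can rank subsets.

Nothing here guarantees that its peak gives the count. Excluding two-cluster solutions, it selects about half as many variables as regression, and different ones, though the procedures aren't matched and the truth is unknown.

Hence report each size's winner, provisionally using regression's count. Since we ask how many, test both methods on simulated responses with known variables before answering.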